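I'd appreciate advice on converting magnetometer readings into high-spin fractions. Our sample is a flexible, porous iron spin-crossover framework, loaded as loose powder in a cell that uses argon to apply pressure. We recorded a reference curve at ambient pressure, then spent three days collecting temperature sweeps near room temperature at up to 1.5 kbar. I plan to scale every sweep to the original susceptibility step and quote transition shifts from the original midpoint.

Data collected under a gas that can enter the pores reflect the sample's exposure history as well as its pressure. A flexible framework can change lastingly within hours, far below its collapse threshold, with a displaced transition and much less switching material. Your original reference could make inactive powder look like incomplete spin conversion, and a lasting shift look like a pressure response.

This behavior is known from ZIF-4 in nitrogen, so test whether it applies to your combination. Release the argon and repeat the ambient sweep, extending it many tens of kelvin each way. Also expose fresh portions for increasing durations until the midpoint and step height settle. If neither changes, keep your plan.

Otherwise, regard the recovered solid as a different compound. Quantify its phases by diffraction above and below the transition, checking for a dense polymorph. Calculate the switching mass fraction as f = 1 − w(dense) − w(untransformed). Report the step per total mass and that value divided by f. Reference the settled sweeps to the post-exposure curve, but obtain dT/dp solely from pressurized midpoints, since venting may change the gas loading.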